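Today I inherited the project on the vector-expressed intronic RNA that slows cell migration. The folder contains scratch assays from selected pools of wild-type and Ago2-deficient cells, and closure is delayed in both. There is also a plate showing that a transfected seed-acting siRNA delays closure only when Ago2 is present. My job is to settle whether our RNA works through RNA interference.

That siRNA plate only tells me about transfection. Expressed hairpins might still act through their seeds in these same Ago2-deficient cells. Labs disagree on this, so I need to check ours.

I'll express two proven seed-acting shRNAs and a scrambled control using our RNA's vector, selection and timing, confirm expression, and compare against scrambled within each genotype. Our RNA's persistence counts against RNAi only if Ago2 loss disables those hairpins. Unless that happens, I'll write, "Ago2 is not required in these cells, and RNAi remains possible."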